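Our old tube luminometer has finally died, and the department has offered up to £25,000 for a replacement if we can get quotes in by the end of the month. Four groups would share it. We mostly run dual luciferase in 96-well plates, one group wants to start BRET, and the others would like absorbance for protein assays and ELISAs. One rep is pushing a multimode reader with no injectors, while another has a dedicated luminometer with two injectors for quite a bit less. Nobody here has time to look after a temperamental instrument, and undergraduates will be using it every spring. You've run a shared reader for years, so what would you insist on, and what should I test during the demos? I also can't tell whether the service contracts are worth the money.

I would insist on two injectors and filter-based BRET capability. Of your two offers, I'd take the dedicated luminometer, provided it accepts BRET filters, and put the savings towards a basic absorbance reader, typically £3,000 to £6,000. That also keeps ELISAs out of the luciferase queue. Specify 450, 562 and 595 nm, plus your ELISA reference wavelength.

A multimode is better if space is tight or you expect to need fluorescence, but have it requoted with injectors. Without them, you are effectively committed to glow reagents. Ask the BRET group which donor and acceptor they plan to use, since that determines the filters.

Bring your own reagents and white plates to the demos. Run a lysate dilution series for sensitivity and linearity, put your brightest sample beside blanks for crosstalk, and inject a full plate of identical lysate, looking for a CV below about 5%. Try positive and negative BRET controls, measure priming volume, and have a student run, rinse and export unaided.

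I'd negotiate a three-year warranty and skip the full contract unless quoted repair costs would be unaffordable. Check that injectors are covered and that quotes include filters, software licences and any VAT. Dried reagent causes much of the trouble on shared readers, so make flushing the lines compulsory after every run.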